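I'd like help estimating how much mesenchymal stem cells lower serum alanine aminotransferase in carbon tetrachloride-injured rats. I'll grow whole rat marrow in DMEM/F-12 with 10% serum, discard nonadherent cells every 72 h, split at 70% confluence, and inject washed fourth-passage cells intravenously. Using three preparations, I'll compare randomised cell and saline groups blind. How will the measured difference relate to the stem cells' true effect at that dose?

Starting with the marrow, I expect macrophages and other blood-lineage cells to stick alongside the stromal cells. However, medium changes remove the loose cells, macrophages tend to stay behind at trypsinisation, and rat stromal cells outgrow the remainder. Persistent contamination is mainly a difficulty with mouse marrow. By passage four I would expect a few percent at most, as a rough estimate, so contaminants would need extraordinary potency to explain much of the effect. CD45 and CD11b staining would confirm this.

Next come washing and injection. Washing should leave too little serum to affect liver injury. Many injected cells will lodge in the lungs and few will reach the liver, but that is part of what an intravenous dose does, and trapped cells can still act through secreted factors and immune responses. It would matter only if I wanted the effect per cell reaching the liver.

I therefore expect the saline-minus-cell difference in alanine aminotransferase to be a fair estimate of the true effect of these mesenchymal cells at that injected dose, with no substantial bias in either direction. I would count viable cells just before injection and sample both groups at the same time after injury, since the enzyme level changes quickly.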